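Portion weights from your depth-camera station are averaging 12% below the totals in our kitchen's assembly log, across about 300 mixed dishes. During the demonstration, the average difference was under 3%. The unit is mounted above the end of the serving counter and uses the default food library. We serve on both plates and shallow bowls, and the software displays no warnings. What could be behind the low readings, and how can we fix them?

The bowls are the likeliest cause. The camera sees only the food's surface, so if the software assumes the dish's base is higher than it is, it misses the food underneath without raising a warning. Split your 300 results by vessel. If the shortfall is mainly in bowls, register each vessel empty and make sure the right one is selected.

If plates read equally low, suspect a change in camera height or tilt since calibration. Tighten the mount, recalibrate against the empty counter and check that dishes sit fully in view. If the error follows particular recipes, the default library's densities probably don't suit your food, and those recipes need their own values from five to ten weighed portions.

The log could also be high, particularly if it records target or raw weights, since cooking and hot holding often drive off water. A few entries wrong by kilograms can also shift the average, even when most dishes agree. Look for impossible ingredient weights and totals that don't add up. Correct only those you can verify from records or photos, then compare the gap against the original and corrected logs.

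To settle it, weigh 20 varied servings, half in bowls, on a tared scale just before scanning. If the scale matches the camera, correct the log. If it matches the log, make the adjustments above and check 20 fresh servings, aiming for about 3%. Should the gap remain, send us the paired weights, scans and a photo of the mounting, and use a scale-checked correction factor for each dish meanwhile.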